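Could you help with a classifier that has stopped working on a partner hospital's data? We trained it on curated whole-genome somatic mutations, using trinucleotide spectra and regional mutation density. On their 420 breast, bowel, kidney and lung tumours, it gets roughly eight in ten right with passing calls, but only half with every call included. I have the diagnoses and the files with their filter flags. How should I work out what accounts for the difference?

Most people would tighten quality thresholds across the board, assuming that errors are scattered everywhere. That can restore accuracy while hiding the cause. One context-specific artefact can account for most of the loss, probably because it pushes every sample in a consistent direction.

Look for that first. Within each tumour type, compare the 96-class spectra of failed, passing and training calls. Rank the classes by excess, favouring those inflated in all four cancers, and inspect their surroundings for single-base repeats.

Next, delete each suspect alone, using flags or repeat context to protect real mutations. Leave all other failed calls in. Rescore with the model frozen, averaging runs if it subsamples, and divide the accuracy gained by the gap between filtered and unfiltered accuracy. The share can reach about four-fifths, although the evidence is narrow, so measure yours.

Check the best suspect on reserved tumours, against deleting equally many failed calls of other classes. If none stands out, remove suspects cumulatively. Keep full filtering for the predictions you report, since targeted removal recovers only part of the loss.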